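Natural killer cells can come away from contact with activated T cells wearing CD3, the very protein used to recognise T cells. Discard everything CD3-positive and you undercount them. What I take from this reading is that a durable marker can reflect a cell's past while being read as its present identity.

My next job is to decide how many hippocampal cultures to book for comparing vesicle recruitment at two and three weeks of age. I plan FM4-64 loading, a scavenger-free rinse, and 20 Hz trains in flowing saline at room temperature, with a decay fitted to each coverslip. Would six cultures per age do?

I too would be assigning a present state from a marker that can survive a change of state. CD3 makes a killer cell pass for a T cell, and leftover dye would make a used vesicle pass for an unused one. FM4-64 detaches slowly, and flow takes only what has detached. Recruitment would look slow, and an age difference in retention could imitate one in recruitment. Replicates would not remove that bias, nor can I gate it out as a cytometrist might.

The dye has to leave before membrane is retrieved, so I'll run about 1 mM Advasep-7 through baseline and trains. Since other labs report mixed results, my pilot at each age will compare FM4-64 alone, FM4-64 with scavenger, and quick-leaving FM2-10 with scavenger. Once the last two agree, I'll use the variation between cultures with scavenger to choose the number.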